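To learn whether a fly neuron shapes its neighbours, you kill it, using a death gene called hid. By adulthood nearly all the targets are gone. During development, though, much of their material is still there, possibly providing contact cues. So an experiment labelled "cells removed" may be reporting, in part, on those very cells.

Now let's try some immunology.

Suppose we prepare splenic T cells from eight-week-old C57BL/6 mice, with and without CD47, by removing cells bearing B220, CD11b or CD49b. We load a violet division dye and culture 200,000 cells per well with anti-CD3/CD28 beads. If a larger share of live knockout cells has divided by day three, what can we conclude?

Our cocktail, like hid, is being trusted to have cleared something away, in this case NK cells. But immature NK cells lack all three markers. The fly's leftovers eventually disappear, whereas ours multiply, probably on IL-2 from the T cells. And here is something you couldn't deduce: knockout spleens start with more of them, and knockout NK cells divide more. They could inflate your divided fraction, by an amount that isn't established. You can say that the cultures differ, but not yet that CD47 restrains T cells.

To get further, stain both genotypes for viability, CD3, CD4, CD8 and NK1.1 before adding the dye, and seed equal numbers of CD3+ cells. Stain again on day three. Activation lowers surface CD3, so read division in CD4+ and CD8+ cells that are negative for NK1.1. Finally, since a gate can't undo one cell's influence on another, see whether the difference persists when both groups are sorted before culture.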